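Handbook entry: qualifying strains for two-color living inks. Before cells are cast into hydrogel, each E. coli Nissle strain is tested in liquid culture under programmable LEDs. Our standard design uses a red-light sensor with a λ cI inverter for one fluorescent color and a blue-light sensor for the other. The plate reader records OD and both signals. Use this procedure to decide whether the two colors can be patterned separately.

1. Tabulate every intermediate regulator in darkness, red, blue and both. Without red, the inverter's output is off and cI is high. Provisionally expect the blue-controlled color to be weaker there, even with no designed cI target. Counting only reporter load predicts the opposite.

2. Check whether the blue circuit also uses cI. Two such inverters share one repressor pool, so either output needs both lights for strong expression. For separate patterning, use a tested pairing, such as one with an inverter-free red circuit.

3. Measure both colors in biological replicates over a grid of both intensities, including zero. Include low red levels, because bacteriophytochrome circuits can be half-activated at 1–2 µW/cm². Watch for activation by strong blue. For pulses, average intensity equals peak intensity times the fraction of time on.

4. Calculate P, the blue-controlled color's background-corrected fluorescence per OD. At a fixed blue level that permits expression, take R = P(red output on)/P(red output off). Above one suggests repressor-associated suppression, and below one suggests burden. Near one may mean independence or two effects cancelling.

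5. Repeat with the same red sensor lacking the inverter. If the dependence on red disappears, the inverter is implicated. This construct responds to light in reverse and may give roughly sevenfold less maximal output, so it does not match burden.

6. If the cause matters, keep the inverter and delete its reporter. Suppression should remain while reporter burden should vanish. A cI variant unable to bind DNA would test whether binding is required. Both checks are reasoned proposals that have not been demonstrated.

7. Approve the strain only if each color is acceptably steady across the other light's working range. The evidence for suppression comes from one strain, and some pairings show none, so measure each new ink. Costly outputs may still make burden dominant.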